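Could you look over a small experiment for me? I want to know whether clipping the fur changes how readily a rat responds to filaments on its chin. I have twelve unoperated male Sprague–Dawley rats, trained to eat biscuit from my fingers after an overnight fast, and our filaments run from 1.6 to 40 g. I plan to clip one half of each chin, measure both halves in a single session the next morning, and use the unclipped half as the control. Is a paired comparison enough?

Yes, it is. The opposite side of the chin becomes a misleading control in hand-fed rats after one mental nerve is constricted. Its threshold then climbs over the following weeks while the injured side's stays put. Your rats have no nerve injury, and that drift depends on one, whatever its mechanism. Feeding alone does not produce it, since rewarded shams stay stable. Your filaments also already cover the chin's range.

Randomly assign six rats to clipping on the left and six on the right, and balance which side you test first. While the rat eats steadily, start at 8 g and press perpendicularly until the filament just bends. Step down after a flinch or fast withdrawal, and otherwise step up. Calculate each side's 50% threshold from six stimuli around threshold, assigning 40 g to non-responders, and feed the rats afterwards.

Run your paired test on the log thresholds, and report the clipped-to-unclipped ratio with its confidence interval as the effect of clipping.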